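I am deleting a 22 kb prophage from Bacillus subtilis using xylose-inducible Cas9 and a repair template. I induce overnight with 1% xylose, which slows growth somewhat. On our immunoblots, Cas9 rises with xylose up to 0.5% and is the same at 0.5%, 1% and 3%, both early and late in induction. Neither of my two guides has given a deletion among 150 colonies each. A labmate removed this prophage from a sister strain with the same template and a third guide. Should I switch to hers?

Yes, switch guides.

A usable guide can look inactive when Cas9 toxicity forces you to keep the inducer low throughout a long incubation. In that case, one generation at several times the growth-arresting concentration, followed by recovery without inducer, may supply enough Cas9 to give deletions. That depends on the promoter having more output to give. Your blots show that Cas9 levels off at 0.5% xylose, and you already use twice that. Your guides have been tested at full expression, so a stronger pulse would add nothing.

Clone your labmate's guide, keep the template, and induce overnight at 1% as before. Her success suggests that the template supports repair, which makes the guide the sensible thing to change.

Use her deletion frequency, p, as a first estimate and screen about 3/p colonies for a 95% chance of a hit. If p is 5%, pick 60. Confirm candidates by PCR from outside the homology arms and by sequencing. Record your first two guides as below about 2% under these conditions, since that is all that zero in 150 establishes.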